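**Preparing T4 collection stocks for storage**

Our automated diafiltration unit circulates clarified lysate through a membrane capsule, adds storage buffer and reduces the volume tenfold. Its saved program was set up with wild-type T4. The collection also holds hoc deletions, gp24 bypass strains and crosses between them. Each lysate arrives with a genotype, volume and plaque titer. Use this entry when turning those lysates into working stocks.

1. Flag strains lacking both gp24 and Hoc. Together these losses can make filtration damaging, although Hoc alone barely affects heat tolerance. The limited evidence concerns hollow fibers, but this unit also recirculates phage under pressure.
2. Exchange flagged strains on gravity Sepharose 4B in storage buffer, collecting the void-volume peak. Size exclusion avoids pumping but dilutes, so start with a sufficiently rich lysate.
3. Qualify any mutant for the unit by running an aliquot alongside wild type. Match production pressure, flow and pump passes, because a milder run could hide damage.
4. Hold an unpumped aliquot in storage buffer equally long to expose buffer or temperature effects.
5. Titer that control, the input, exchanged material, concentrate, permeate and rinse in same-day replicates. The last two reveal leakage and holdup.
6. Divide each output's titer × volume by the input's titer × volume. An unchanged titer after this program means 90% was lost.
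7. Approve full batches only after repeatedly adequate recovery. Store them cool and near neutral pH, and retiter before use, because bypass stocks can decline.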